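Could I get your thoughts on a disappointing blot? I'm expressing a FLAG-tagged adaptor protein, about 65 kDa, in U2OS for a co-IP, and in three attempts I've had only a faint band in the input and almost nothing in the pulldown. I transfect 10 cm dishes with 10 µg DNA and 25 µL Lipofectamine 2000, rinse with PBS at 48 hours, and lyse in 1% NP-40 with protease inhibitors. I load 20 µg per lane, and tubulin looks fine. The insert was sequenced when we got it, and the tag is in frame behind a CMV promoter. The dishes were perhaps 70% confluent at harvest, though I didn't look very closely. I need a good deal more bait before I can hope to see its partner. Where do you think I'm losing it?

My best bet is that you have too few expressing cells at harvest, since the bait is already faint in the input. U2OS should normally be confluent by then, so 70% suggests toxicity, with transfected cells dying and leaving in the rinse. Tubulin would still look fine because you load equal protein.

Transfect at 80 to 90% confluence, try 5 µg of endotoxin-free DNA with 12 to 15 µL Lipofectamine per dish, change the medium after 4 to 6 hours, and harvest at 24 hours. Pilot this in a six-well plate at one sixth of those amounts, alongside your current dose and a GFP control, comparing 24 and 48 hours. Look for floating cells before rinsing. Poor or dying GFP cells point to the transfection. If only the adaptor wells suffer, suspect the protein or that plasmid prep.

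If cells are dying, also try the pan-caspase inhibitor Q-VD-OPh, since lipofection can trigger apoptosis and blocking it can raise both survival and the expressing fraction. Add 100 µM 20 minutes before the complexes and keep it present until harvest, including after the medium change. The benefit in U2OS is uncertain, so compare bait yield with a matched DMSO well. Skip it if your adaptor acts in a caspase-dependent pathway, and confirm any interaction without it, as rescued cells may still be stressed.

Next, the adaptor may be in the pellet you discard, as proteins bound to the cytoskeleton often resist NP-40. Blot equivalent fractions of cleared lysate and pellet boiled in SDS buffer. If it is in the pellet, try brief sonication, 300 mM NaCl or 0.25% deoxycholate, bearing in mind that harsher extraction can cost you the partner.

Third, FLAG detection may be weak. Run a known FLAG-tagged protein on the same blot, and replace the antibody if that is faint too. If delivery and detection are both good, test for rapid turnover with 10 µM MG132 for the last 4 to 6 hours.

The pulldown should be clearly enriched over input, so check the unbound fraction as well. Bait left there means poor capture, calling for fresh beads or moving the tag to the other end. Start with 1 to 2 mg lysate and 20 µL anti-FLAG resin for 2 to 4 hours at 4 °C, without DTT.

If yield stays low, use HEK293T for much more bait, or make an inducible stable line if it has to be U2OS.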